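Does an unchanged average mean that nothing changed? Consider seedlings shifted to medium containing fluridone, which blocks carotenoid production. The root already present sprouts extra branches, while subsequent growth sprouts fewer. A tally for the entire root can resemble the control's, although neither zone does.

Now consider kidney cells missing the signalling protein Rac1. Their contraction regulator RhoA is overactive shortly before division, but an extract of the whole culture can appear normal, since most cells are at other stages. Combining unlike parts erases an effect, by opposition in the root and by dilution in the culture.

**Exercise**

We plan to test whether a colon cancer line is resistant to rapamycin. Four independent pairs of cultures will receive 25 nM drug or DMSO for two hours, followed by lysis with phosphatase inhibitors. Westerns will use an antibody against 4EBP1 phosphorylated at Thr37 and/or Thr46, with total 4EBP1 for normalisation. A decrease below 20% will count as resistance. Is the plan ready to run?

**Solution**

The decision rests on a single intensity drawn from several states of the protein. Such a figure represents its components only if they move together.

These need not. The double form can drop, as branching does on new root, while loss of one phosphate swells the single form. As with the cell extract, their starting shares matter. Imagine 80 units of double signal falling to 40 while 20 units of single signal rise to 50. The band loses just 10%, and the line is declared resistant although its double form has halved. The real shares in this line are unknown.

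The plan needs revising, because a flat Western cannot establish resistance. Label vehicle cultures light and treated cultures heavy by SILAC, and mix lysates equally by protein. Digest 100–200 µg without separating the sites or destroying the epitope. Desalt, capture overnight at 4°C with the same antibody, and measure heavy/light ratios for each form by MALDI. Correct both using a separately captured unmodified 4EBP1 peptide, and judge the response from the two ratios individually.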